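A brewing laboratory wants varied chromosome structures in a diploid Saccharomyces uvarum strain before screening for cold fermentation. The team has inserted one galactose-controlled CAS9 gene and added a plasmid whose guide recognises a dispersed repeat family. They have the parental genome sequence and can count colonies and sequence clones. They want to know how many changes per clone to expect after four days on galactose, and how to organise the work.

**Question 1. Will four days produce more changes than four hours?**

Probably not many more. In diploid baker's yeast, either treatment leaves around three alterations per survivor, not counting aneuploidy. Roughly half are rearrangements and the rest are loss of heterozygosity (LOH). The large difference is in survival, since most cells tolerate a pulse and only about a thousandth withstand continuous cutting. The evidence is narrow, so these are only starting guesses for another species.

**Question 2. If most four-day survivors lack CAS9, should the team expect parental genomes?**

No. That would follow if they had all lost the gene spontaneously before induction. However, cutting raises LOH and aneuploidy by orders of magnitude, and both can eliminate a gene carried on one homologue. The likely order is that a cell suffers a few alterations, loses CAS9 and then stays as it is. This would explain both why survivors are altered and why extra days add little.

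**Question 3. What procedure should they follow?**

1. Induce for two to four hours, then transfer to glucose. If a four-day treatment is included, plate about a thousandfold more cells for it.
2. Test survivors for CAS9 and retain those without it. Record the event responsible separately, since it was selected.
3. Remove the guide plasmid before analysis, because expression leaks on glucose.
4. Sequence a small batch to check the yield in this species. Treat each paired terminal deletion and duplication as one candidate rearrangement.
5. Use long reads or chromosome gels to confirm candidates and detect balanced events.
6. Check that nearly all deletion and duplication breakpoints fall in the targeted repeats. LOH breakpoints elsewhere do not by themselves show off-target cutting.
7. Calculate rates from pulsed clones only, as events divided by clones, assuming one division. Lingering Cas9 makes this approximate, and the effective exposure of four-day survivors is unknown.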